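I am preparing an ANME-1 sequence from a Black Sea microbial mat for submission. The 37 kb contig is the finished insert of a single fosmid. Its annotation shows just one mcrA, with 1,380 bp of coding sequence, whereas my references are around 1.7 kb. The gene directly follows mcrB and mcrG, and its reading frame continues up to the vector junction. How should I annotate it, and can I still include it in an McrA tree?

Annotate it as an ordinary partial mcrA in an mcrBGA operon, and use it in your tree.

A short ANME-1 mcrA calls for more investigation when it sits apart from mcrBG in a metagenome assembly. There it may be a second, integrase-flanked copy, with the operon copy left as an uncalled fragment at a contig end. Your gene already occupies the operon position and stops at the vector. Cloning accounts for the missing bases, so there is no hidden remnant to seek after mcrG.

1. Identify the exact vector boundary and remove all vector sequence. Make sure that the predicted protein has not acquired extra residues or a stop codon from the vector.
2. Translate the gene with genetic code 11 and align it to complete ANME-1 McrA proteins. Use the alignment to check the start codon. The missing portion should be roughly the last hundred residues.
3. Mark the gene and coding feature as partial at the 3′ end. Name the product methyl-coenzyme M reductase alpha subunit, and note that the insert ends within it. Do not label it a pseudogene.
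4. Annotate mcrB and mcrG normally and report the observed order. Describe the contents of the clone, since a single insert cannot supply a gene count for a whole genome.
5. Align the protein with a broad set of ANME-1 references and suitable outgroups. Treat the absent end as missing data, or trim the alignment to the shared region.
6. Select a substitution model and build a maximum-likelihood tree with bootstrap support. Your roughly 460 residues should be ample for placement among the major groups, although close relatives may be harder to separate.

In the figure legend, identify the sequence as partial and give the number of alignment positions used.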